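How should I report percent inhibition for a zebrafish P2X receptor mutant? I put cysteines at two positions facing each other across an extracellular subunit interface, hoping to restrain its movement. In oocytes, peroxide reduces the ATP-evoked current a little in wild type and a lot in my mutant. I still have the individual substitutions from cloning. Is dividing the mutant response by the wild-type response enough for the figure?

That percentage could blame the restraint for current lost without any link forming. A single free cysteine can be enough for strong inhibition by peroxide, possibly because its thiol becomes sulfinic or sulfonic acid. DTT does not undo this, and wild type cannot reveal it.

Express those individual substitutions alongside your other two constructs. Give each 0.045% peroxide for three minutes, wash for one, and apply 10 mM DTT for two. If neither single departs much from wild type, peroxide is suitable. Extra loss that stays after DTT points to side oxidation.

For a potentially cleaner number, treat fresh cells of all four kinds with 1 µM copper sulfate for about 40 seconds. Start with wild type, since copper modulates some P2X receptors and this recipe comes from just one ENaC pair. You want unaffected controls and a double-mutant change that persists through washing but reverses after a minute of DTT.

Use the reagent with the quieter controls. Calculate R as blocker-sensitive current after divided by before, then R_expected = R_single1 × R_single2/R_wildtype. Plot 100 × (1 − R_double/R_expected) as the approximate percent inhibition of whole-cell current.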